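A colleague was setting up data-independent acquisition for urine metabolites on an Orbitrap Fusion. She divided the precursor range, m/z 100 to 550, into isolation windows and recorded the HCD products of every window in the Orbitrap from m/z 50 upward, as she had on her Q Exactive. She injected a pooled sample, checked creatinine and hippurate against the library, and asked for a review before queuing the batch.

Most people would first adjust the collision energy, but the scan range needs attention before that. On a Fusion, HCD fragments above roughly five times the first mass are poorly detected. Her start of 50 therefore serves ions up to about m/z 250. Both check compounds fall below that, so they cannot reveal whether heavier conjugates are losing their large fragments.

For one setting across all windows, she should begin near 85, which extends useful coverage to about 425. If she needs fragments below 85, she can add scans starting at 50 for the windows under 250. Essential ions well above 425 call for testing a start near their m/z divided by five.

The ratio rests on limited evidence, and other laboratories report mixed results, so she should verify it. She can run light, medium and heavy standards from 50, 70, 85 and 100, leaving energy and ion filling unchanged, and compare absolute intensities of heavy fragments and precursors. She should keep the lowest start that preserves the required ions, then tune energy.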